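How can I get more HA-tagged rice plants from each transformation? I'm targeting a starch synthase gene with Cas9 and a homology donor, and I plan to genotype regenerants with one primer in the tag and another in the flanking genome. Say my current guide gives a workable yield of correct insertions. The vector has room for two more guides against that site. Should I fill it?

Most people would fill it and count junction bands. At Arabidopsis ROS1, however, where one guide works well, three or four cassettes leave those bands plentiful while cutting precise knock-ins severalfold. Labs get differing results, and rice may behave differently, so run your best guide as one cassette and as three, in parallel, with matching donor and Cas9 background. Start with several hundred transformants apiece. Compare the fractions giving the correct full-length product with primers beyond both homology arms. Leave the spare slots empty unless three wins on that measure.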